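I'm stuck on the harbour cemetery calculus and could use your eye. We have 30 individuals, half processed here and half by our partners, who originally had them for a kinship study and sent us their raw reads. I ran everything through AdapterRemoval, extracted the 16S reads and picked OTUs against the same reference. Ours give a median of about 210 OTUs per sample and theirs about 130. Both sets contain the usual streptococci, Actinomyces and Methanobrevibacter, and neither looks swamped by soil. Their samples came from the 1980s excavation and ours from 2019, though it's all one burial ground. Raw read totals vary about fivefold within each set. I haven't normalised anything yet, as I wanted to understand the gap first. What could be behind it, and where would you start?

I'd first ask whether your partners enriched their libraries for human DNA, and how. That's common in kinship studies, and their "raw" reads could be post-capture. Whole-genome capture can roughly halve the share of calculus 16S reads assigned to OTUs, and fewer assigned reads means fewer OTUs. SNP or mitochondrial panels may behave differently.

1. Compare human fraction, duplication and 16S assignment rate between sets. Excess human reads, especially at mitochondrial or SNP targets, suggest capture, but captured calculus can stay under 1% human. If captured, shotgun sequence their pre-capture libraries to check diversity before pooling.
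2. Check usable depth, the other strong candidate. Deduplicate, drop singletons and rarefy to equal counts of assigned 16S reads. If the gap closes, it was sampling.
3. Compare fragment lengths and damage, since protocols or longer storage could reduce classification. Repeat with matched lengths and trimmed ends.

If the gap persists, process a few 1980s samples in your lab. Laboratory and excavation are completely confounded, so don't interpret it biologically yet.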